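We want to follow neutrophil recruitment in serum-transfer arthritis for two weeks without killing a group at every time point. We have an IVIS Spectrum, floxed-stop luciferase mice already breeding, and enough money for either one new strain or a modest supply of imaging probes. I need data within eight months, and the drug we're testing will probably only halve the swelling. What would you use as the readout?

I'd use caliper ankle thickness and clinical score for efficacy, and spend the money on luminol, at 200 mg/kg IP in wild-type mice with imaging about ten minutes later. It is cheap enough to pilot now, but reports myeloperoxidase activity, so a drug that suppresses the oxidative burst could look as though it blocks recruitment.

I wouldn't stake the budget on MRP8-Cre (S100A8-Cre). It is fairly neutrophil selective among leukocytes, but with floxed-stop luciferase, bare skin, including paws, can glow before any inflammation. That may hide even a heavy infiltrate, though whether it would in ankles is uncertain.

If you prefer a strain, I'd try LysM-Cre, accepting that it also labels monocytes and macrophages and has background of its own. Ly6G-Cre is more selective, but can recombine less completely and be harder to obtain. One cross gives usable mice, so allow four to five months, provided breeders arrive within two.

1. Titrate the serum to give submaximal disease, starting around 100 to 150 µl IP on days 0 and 2.
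2. Pilot four or five mice, imaging for 30 minutes to find the plateau. For reporters, use 150 mg/kg luciferin subcutaneously. Commit only if arthritic paws outshine healthy controls in living mice by enough to detect a halving.
3. Image at baseline and days 2, 4, 7, 10 and 14, using fixed paw ROIs and covering the body to mask marrow signal. Reporter background varies between sessions, so normalize to an uncovered patch of fur.
4. Compare baseline-corrected area under the curve per mouse. Budget for 10 to 12 per group and refine that from the pilot, since halving swelling may not halve recruitment.
5. Validate against ankle Ly6G flow or histology at the endpoint.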